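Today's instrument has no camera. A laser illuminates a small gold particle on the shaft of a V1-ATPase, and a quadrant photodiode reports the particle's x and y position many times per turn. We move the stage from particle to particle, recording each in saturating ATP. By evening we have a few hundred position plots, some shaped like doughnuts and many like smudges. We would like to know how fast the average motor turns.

You will want to keep just the doughnuts. That can discard most working motors and favor slow ones. Counting turns in smudges also reads low, because noise throws points across the center. Instead, compute each particle's two-sided power spectrum of x + iy. Noise feeds forward power F and reverse power R equally, while rotation favors F. Select particles whose sum(F − R)/sum(F + R), above drift frequencies, reaches 0.15, tightening this until almost nothing passes without ATP. Fit a Gaussian to each accepted F − R and average the centers. That is your speed.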